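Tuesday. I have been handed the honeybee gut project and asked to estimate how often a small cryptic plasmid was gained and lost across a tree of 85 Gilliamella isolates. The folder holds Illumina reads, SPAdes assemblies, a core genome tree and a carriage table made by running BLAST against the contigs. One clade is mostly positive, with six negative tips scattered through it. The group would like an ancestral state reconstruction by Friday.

Each of those six tips could become an inferred loss, so what does a zero actually mean? It only means that the assembly had no match. SPAdes sometimes drops an entire plasmid that was sequenced perfectly well, and I would be counting that as evolution. Could I just open the graphs? No, they went through the same cleaning as the contigs. I need the reads behind every zero, including those outside this clade.

I'll add the plasmid to each isolate's assembly and map its trimmed reads to the combination, which exposes shared sequence as ambiguous. Then I'll calculate the fraction of plasmid bases covered and the ratio of median plasmid depth to median chromosomal depth. Confirmed carriers and negative controls will give me cutoffs.

Almost full coverage at a carrier's depth turns a zero into a one. I'll try plasmidSPAdes on those too, though failure won't reverse the call. Faint or partial signals stay unknown pending PCR on the sequenced DNA.

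Only then will I reconstruct ancestral states, noting that even read-checked losses could have happened in culture.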